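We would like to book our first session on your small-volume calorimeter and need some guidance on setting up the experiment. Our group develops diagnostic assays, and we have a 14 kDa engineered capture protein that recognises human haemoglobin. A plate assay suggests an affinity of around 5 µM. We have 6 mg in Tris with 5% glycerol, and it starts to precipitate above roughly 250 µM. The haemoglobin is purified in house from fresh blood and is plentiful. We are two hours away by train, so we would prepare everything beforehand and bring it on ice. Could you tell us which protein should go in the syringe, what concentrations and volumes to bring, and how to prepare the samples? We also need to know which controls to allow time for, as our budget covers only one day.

Put the haemoglobin in the syringe, since the titrant needs to be about ten times more concentrated than the cell sample and your capture protein would precipitate. Start with 50 µM capture protein and 500 µM haemoglobin counted as αβ dimers (1 mM haem, about 16 mg/mL). This should give a good curve for a 5 µM Kd, assuming one site per dimer. If only one binds per tetramer, we will double the haemoglobin.

Each run takes about 300 µL for the cell and 70 µL for the syringe. To allow for adjustments, please bring:

- 2.5 mL of capture protein at 100 µM, which uses 3.5 mg.
- 1 mL of haemoglobin at 3 mM haem.
- 50 mL of the final dialysis buffer for dilutions and rinsing.

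Buffer matching matters most, because even a small glycerol difference can swamp the binding heat. Dialyse both proteins in the same beaker of PBS, pH 7.4, at 4 °C, with two 1 L changes, the last overnight, using 3.5 kDa membranes. Test a little capture protein in PBS first. If it needs glycerol, include 5% in the shared buffer.

Add fresh 1 mM β-mercaptoethanol (70 µL per litre) to each change, since haemoglobin stocks not much stronger than this can lose binding overnight, probably through oxidation. If your capture protein needs disulphides, omit it and instead gel-filter both proteins into the same buffer just before travelling.

Spin both samples and measure their concentrations after dialysis. Prepare the haemoglobin within a few days of the visit, store it dilute, and check for sharp peaks at 541 and 577 nm with little absorbance at 630 nm, which signals haem oxidation. The spectrum misses side-chain damage, so confirm binding in your plate assay too. Leave out DTT, and transport everything on wet ice.

We would start at 25 °C with one 0.4 µL injection followed by eighteen of 2 µL, 150 seconds apart. Allow 60 to 75 minutes per run, including cleaning, for:

- One pilot and two further binding titrations.
- Haemoglobin into buffer, the essential control because tetramers partly dissociate on dilution.
- Buffer into capture protein, which can be dropped if time is short.

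That leaves one spare run. If the pilot is flat despite a good plate result, we will use it at 15 °C, as the binding enthalpy may be near zero at 25 °C.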